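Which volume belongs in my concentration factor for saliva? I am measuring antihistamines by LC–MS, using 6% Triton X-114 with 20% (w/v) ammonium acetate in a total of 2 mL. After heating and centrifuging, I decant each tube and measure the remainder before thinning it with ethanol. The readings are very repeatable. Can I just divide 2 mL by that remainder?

Remove any aqueous liquid from underneath the surfactant before you measure it. Spin a fresh tube and locate the viscous phase. If it forms a band between two watery layers, decant the upper one, put a microsyringe tip at the very bottom, and pull the lower one out slowly. Re-spin to check for leftovers, measure the surfactant, and then add ethanol.

Your theoretical factor is 2 mL divided by that surfactant volume. Label it as based on the whole mixture, and correct for the ethanol afterward.

Decanting cannot be trusted alone because it leaves any bottom layer in your remainder. Your factor then comes out too small by a multiple of 1 + (lower volume/surfactant volume), and extra salt goes into the vial. Repeatability will not expose this, since each tube can retain the same excess.

Plasma can form three layers at 20–30% ammonium acetate, but that evidence is narrow and saliva may differ. If your tube shows just two, with surfactant at the bottom, your present handling is fine.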